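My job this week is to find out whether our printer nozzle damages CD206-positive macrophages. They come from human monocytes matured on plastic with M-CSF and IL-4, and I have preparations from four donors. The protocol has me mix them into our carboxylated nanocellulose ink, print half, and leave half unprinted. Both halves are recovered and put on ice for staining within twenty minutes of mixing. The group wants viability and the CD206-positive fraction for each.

These readings arise in two stages. Days of differentiation establish which cells carry CD206, and then handling determines which of those cells survive and are recovered. I need to work out where the ink enters that sequence.

If I were relying on it to induce the marker in fresh monocytes over six days, I would want phosphorylated fibrils, since carboxylate could cost me about half my positive cells. But my macrophages have already been matured with cytokines, and they spend only twenty minutes in the ink. It plays no part in their differentiation, so I have no reason to replace it.

I will run the usual paired comparison. Both halves will get the same time in the ink, recovery procedure and staining. I will use a dead-cell dye and counting beads, since cells destroyed outright would vanish from a simple viability percentage. For each donor I will calculate printed minus unprinted values for viability, live-cell recovery and CD206-positive fraction, then show all four differences with their mean.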